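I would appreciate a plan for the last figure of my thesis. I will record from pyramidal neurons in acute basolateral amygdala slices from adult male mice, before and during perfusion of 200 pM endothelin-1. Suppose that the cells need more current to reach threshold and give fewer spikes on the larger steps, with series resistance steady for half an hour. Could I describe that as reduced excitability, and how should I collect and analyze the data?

Yes, that would be reduced excitability. Interpretation gets difficult in this preparation at nanomolar concentrations: 1 nM removes evoked spikes altogether and may bring vessel constriction and unstable recordings as well. You are using 200 pM, at which these neurons continue to fire and recordings remain usable, so the ordinary before-and-after design applies.

1. Establish the whole-cell configuration and let the baseline settle. Note resting potential, input resistance and series resistance, and fix your usual exclusion criteria before looking at drug effects.

2. Deliver 500 ms pulses at 0, 100, 200, 300, 400 and 500 pA. Repeat the series to confirm a consistent baseline. Record the smallest current that evokes a spike, adding finer increments if you want a more precise threshold.

3. Switch to 200 pM endothelin-1 without changing flow or temperature. Repeat the measurements after the same exposure time in every cell.

4. Take a fresh slice for each application. The peptide binds tightly, so its effect may linger through washout, and that alone is no reason to discard a cell.

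5. Interleave vehicle recordings on the same schedule to account for changes that come with time in whole-cell mode.

6. Convert counts to frequency by dividing by 0.5 seconds, and plot frequency against injected current. Calculate each cell's change from baseline in firing and threshold current. Compare those changes between peptide and vehicle, allowing for repeated steps within cells and for cells from the same mouse.

7. Assemble the figure from example traces, the firing curves and paired threshold values. Give the concentration, region, species and sex in the legend.

If the results look as you suppose, write that 200 pM endothelin-1 lowers the excitability of basolateral amygdala pyramidal neurons in slices from male mice.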